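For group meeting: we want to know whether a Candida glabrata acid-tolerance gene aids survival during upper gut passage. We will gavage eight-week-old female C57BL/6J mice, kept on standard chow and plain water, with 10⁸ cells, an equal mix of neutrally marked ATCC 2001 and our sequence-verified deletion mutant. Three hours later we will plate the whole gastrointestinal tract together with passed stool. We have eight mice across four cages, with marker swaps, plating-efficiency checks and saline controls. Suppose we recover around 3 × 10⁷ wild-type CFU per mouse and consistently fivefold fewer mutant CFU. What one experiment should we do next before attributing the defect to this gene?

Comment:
Our instinct will be to put the gene back, so we should check whether anything could make that a wasted round of mice. The mutant might simply travel faster or stick to a different stretch of gut, which is plausible for a yeast with so many adhesins. That would distort a stomach sample or a fecal count, but we are plating the whole tract together with passed stool. Cells that merely moved are still counted.

We might also be seeing a growth difference. To open a fivefold gap by division alone, the wild type would need about 2.3 more doublings than the mutant in three hours. That approaches its pace in rich medium, with the mutant standing still, and is hard to credit just after gavage into mice with intact flora. Marker costs and poor colony formation are already covered by our swaps and plating checks, and each mouse supplies its own internal comparison.

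A better objection is that the mouse stomach, at roughly pH 3 to 4, is mild for C. glabrata. That could have explained finding no difference, but it cannot erase a consistent fivefold loss. Organic acids or bile might be doing the damage, which would affect our eventual account of the mechanism. Our present question is only whether the gene helps cells survive passage.

What remains is the strain's history. Verifying the deletion does not exclude a second mutation, a chromosome change or a mitochondrial defect acquired during transformation, and any of these could alter stress survival. Restoring the gene in that same mutant would leave such changes in place, so rescue would separate the explanations.

We should therefore reintegrate one wild-type copy at the native locus, under its own promoter, and repeat the three-hour competition against marked wild type, with the deletion competition run alongside. If the restored strain returns to about one to one while the deletion stays fivefold down, we can attribute the defect to this gene with high confidence.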